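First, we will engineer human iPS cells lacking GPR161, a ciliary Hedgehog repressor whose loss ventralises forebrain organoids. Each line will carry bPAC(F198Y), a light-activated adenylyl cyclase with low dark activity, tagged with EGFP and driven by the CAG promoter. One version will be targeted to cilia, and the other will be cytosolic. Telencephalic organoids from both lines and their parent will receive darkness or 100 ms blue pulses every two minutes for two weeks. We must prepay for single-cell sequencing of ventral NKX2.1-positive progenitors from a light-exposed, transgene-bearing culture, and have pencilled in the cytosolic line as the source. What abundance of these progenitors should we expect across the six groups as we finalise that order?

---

GPR161 normally raises cAMP, allowing protein kinase A to promote formation of the GLI3 repressor. Without it, Hedgehog output rises, so the knockout parent should be rich in NKX2.1 progenitors in darkness. Blue light could harm cells, but 100 ms every two minutes is under 0.1 percent of the time, and the illuminated parent controls for it. I expect that group to stay rich too. Illuminating the ciliary line should replace the missing cAMP and leave few ventral cells.

Your order assumes that cytosolic cAMP will fail to do the same. Cilia can respond preferentially to locally made cAMP, but their base is open to small molecules, which diffuse a few micrometres in well under a second. Selectivity therefore depends on dose and on phosphodiesterases keeping up. CAG drives strong expression, and bPAC stays active for seconds after each flash, so roughly 10,000 pulses could repeatedly flood both the cilium and the kinase at its base. That could suppress the very cells you want to sequence.

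Darkness is not a guaranteed baseline either. Low activity per molecule, multiplied by abundant enzyme over two weeks, could reduce ventral fate before any illumination, although F198Y makes this the smaller risk. Conversely, transgene silencing or poor light penetration could leave NKX2.1 patches that look like resistance to cAMP. Those cells would be a misleading sample, because they would have escaped the treatment.

My forecast is high abundance in both parent groups, moderate to high in both dark transgenic groups, and low in both illuminated transgenic groups. I am fairly sure about the parent and the illuminated ciliary line, but consider depletion in the cytosolic line only somewhat more likely than not. That is still too much risk for a prepayment. Hold the order until a pilot under the full light schedule shows enough cells positive for both NKX2.1 and EGFP in the cytosolic line, counted against its dark control, to fill your sequencing run.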